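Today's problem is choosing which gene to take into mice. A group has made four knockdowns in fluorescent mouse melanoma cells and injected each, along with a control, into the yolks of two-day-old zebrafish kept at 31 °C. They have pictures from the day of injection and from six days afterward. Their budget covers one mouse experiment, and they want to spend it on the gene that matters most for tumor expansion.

A quick ranking could mistake a gene that helps cells persist for one that helps them multiply. In B16 melanoma, you can expect about three days of expansion and then a steep loss when the fish are five to six days old. Dexamethasone prevents that loss, which suggests host immunity, although the drug does many things. Their last picture could therefore show mostly what escaped rejection.

Now, don't assume that curve. It comes from one model, and laboratories disagree. Some cells just sit in yolk, or dwindle there, while growing well elsewhere.

So have the group test yolk and perivitelline injections side by side, at one temperature, with daily imaging. Multiply tumor area by mean intensity, add up all deposits, and confirm that this burden scales with injected cell number. If the pilot peaks, lock in that day. Rank the knockdowns by peak over starting burden relative to the control, and report final over peak separately as persistence. With no peak, rank by final over starting burden. Then choose your gene.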